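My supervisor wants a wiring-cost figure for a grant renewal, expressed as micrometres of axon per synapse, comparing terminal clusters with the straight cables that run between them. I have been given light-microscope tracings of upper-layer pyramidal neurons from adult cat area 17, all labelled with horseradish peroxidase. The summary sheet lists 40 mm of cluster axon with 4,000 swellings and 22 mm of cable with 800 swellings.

The lengths are ready to use, but my denominator has to be synapses, and the sheet lists swellings. Dividing directly would give 10 micrometres for clusters and 27.5 for cables. That captures the wider spacing on cables while missing that only around half of their swellings are synaptic. The others enclose mitochondria and no vesicles.

So I will convert first. Cluster swellings count at about one apiece, leaving their cost at 10 micrometres per synapse. Cable swellings count at about 0.55 apiece, giving 440 synapses and a cost of 22,000 / 440 = 50 micrometres. Cable is thus about five times as expensive, where direct division would have suggested less than three.

For the plotted range, I will let the cable factor run from 0.7 down to 0.4, which gives roughly 39 to 69 micrometres per synapse. The legend should give the tracers' size threshold and admit that the factor comes from limited evidence. The renewal could include serial electron microscopy to measure the synaptic fraction in our own material.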